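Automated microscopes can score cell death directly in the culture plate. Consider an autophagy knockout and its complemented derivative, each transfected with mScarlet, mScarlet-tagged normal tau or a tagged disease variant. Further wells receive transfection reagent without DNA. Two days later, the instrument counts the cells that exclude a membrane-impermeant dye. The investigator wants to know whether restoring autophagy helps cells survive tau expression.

Each count reflects both tau's own toxicity and the burden of overexpression. When protein clearance is impaired, even mScarlet or normal tau may kill cells, so dividing by either can cancel the vulnerability that complementation corrects.

First calculate, within each line, viable fraction with construct / viable fraction with reagent only, for every construct, including both controls. Use mScarlet as the denominator only if it scores near one in both lines. Otherwise, report all three reagent-normalised values together. Evidence for such control toxicity is limited, so measure it in the exact lines being imaged.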